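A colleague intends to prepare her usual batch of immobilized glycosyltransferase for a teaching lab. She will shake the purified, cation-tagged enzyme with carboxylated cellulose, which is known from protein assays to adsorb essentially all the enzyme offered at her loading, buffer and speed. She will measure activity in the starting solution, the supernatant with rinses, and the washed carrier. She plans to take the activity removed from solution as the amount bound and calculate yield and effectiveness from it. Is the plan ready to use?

Activity can leave a solution because protein binds or because the protein left behind is less active per milligram. Activity depletion can therefore overstate binding appreciably only when an appreciable share of the protein stays dissolved.

That happens when cation-tagged glycosyltransferases are shaken fast with carboxylated cellulose at loadings so high that only about a fifth binds. The large unbound pool has a lower specific activity, and activity depletion gives about twice the yield and half the effectiveness of a protein balance. In that setting, both protein and activity have to be followed, even if enzyme shaken alone is stable.

Her carrier, however, takes up essentially all the protein under the very conditions she will use, and this is known from protein assays. The protein yield is already near 100%, and the activity yield cannot exceed 100%. The two must nearly agree, whatever happens to the trace left in solution. Her calculation is sound, and she can proceed as follows.

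1. She should assay the starting solution and multiply by its volume to obtain the total activity offered, A₀.
2. She should load the carrier as usual, then collect the supernatant and every rinse.
3. She should assay the pooled liquid and use its full volume to obtain the remaining activity, A₁.
4. She should assay the washed carrier under the same conditions, scaling from any portion tested to the total, A_obs.
5. She should calculate yield as (A₀ − A₁)/A₀ and effectiveness as A_obs/(A₀ − A₁).

The effectiveness needs no correction either. A protein balance would divide A_obs by the bound mass times the starting specific activity. With essentially everything bound, that product is practically A₀, and so is her denominator. Any activity lost by the bound enzyme will appear as lower effectiveness in both calculations alike.

The plan is ready, and she should run it as written.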